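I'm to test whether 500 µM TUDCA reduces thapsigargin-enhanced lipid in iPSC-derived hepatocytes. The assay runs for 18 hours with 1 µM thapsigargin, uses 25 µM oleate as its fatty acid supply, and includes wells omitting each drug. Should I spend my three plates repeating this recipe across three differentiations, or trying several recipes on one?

Two inputs feed my readout, and I'm opposing only one. When the other is strong enough to sustain the signal itself, a working treatment can look useless. In these cells, 200 µM palmitate gives plenty of lipid unaided and can hide TUDCA rescue entirely, which would argue for a palmitate series.

But that needs a heavy fat load, and I have no palmitate at all. With this little oleate, thapsigargin adds lipid that TUDCA can visibly reduce. Extra recipes would only cost me independent repeats.

I'll keep the recipe, add TUDCA beforehand, and compare lipid per cell in triplicate wells from each of three differentiations.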